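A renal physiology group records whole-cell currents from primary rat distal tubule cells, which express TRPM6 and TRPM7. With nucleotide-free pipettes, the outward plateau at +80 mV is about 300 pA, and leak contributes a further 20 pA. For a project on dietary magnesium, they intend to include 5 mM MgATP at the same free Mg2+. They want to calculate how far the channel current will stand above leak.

Carrying over 300 pA could overstate the signal about threefold. It assumes the MgATP insensitivity reported for overexpressed heteromers, whereas native TRPM6 gives only partial protection.

The plateau sums the current through channels that remain active once the pipette solution has filled the cell. Let f be the fraction of current remaining, and model the ratio of inhibited to remaining current as (1 − f)/f = ([MgATP]/IC50)^h. This assumes complete block at saturation. Solving for f and multiplying by the nucleotide-free amplitude gives

I = I0 / (1 + ([MgATP]/IC50)^h).

In mouse trophoblast stem cells, the IC50 is about 3.2 mM with TRPM6 and 1.5 mM without it. Taking 3.2 mM and h = 1.8 gives f near 0.3, or about 90 pA. The signal falls from fifteen times leak to under five times, even with free Mg2+ matched. Scarce TRPM6 could leave only 30 pA.

These parameters are only starting estimates for rat kidney. Interleave both solutions, compare plateaus at around 400 seconds, and fit a new curve if the ratio disagrees. Base cell numbers on recordings in the final solution.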